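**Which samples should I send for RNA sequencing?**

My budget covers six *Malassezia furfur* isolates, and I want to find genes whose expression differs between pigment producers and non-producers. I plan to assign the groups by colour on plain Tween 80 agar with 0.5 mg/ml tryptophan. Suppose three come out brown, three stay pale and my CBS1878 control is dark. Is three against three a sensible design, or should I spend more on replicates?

Settle the group labels before thinking about replicates, because more sequencing cannot repair a producer placed in the wrong group. Your pale three would still be unclassified. At up to 0.5 mg/ml tryptophan, CBS14141 also looks weak on Tween 80 agar, yet it browns dose-dependently on minimal agar or peptone-free modified Dixon (mDixon). Your control browns on all three media, so its colour does not vouch for the others.

Rescreen all six on peptone-free mDixon, which is 36 g malt extract, 10 g desiccated ox bile, 10 ml Tween 40, 2 ml glycerol and 20 g agar per litre. Use 0.1, 0.25 and 0.5 mg/ml L-tryptophan at 30 °C. On days 4 and 8, compare colonies and agar with each isolate's tryptophan-free plate. Any isolate that browns with tryptophan belongs with the producers.

If you want to describe the remainder as low in indoles, first compare cultures with and without tryptophan by liquid chromatography–mass spectrometry, as many indoles are invisible on a plate. Regroup the isolates from the new plates, and then book the sequencing.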